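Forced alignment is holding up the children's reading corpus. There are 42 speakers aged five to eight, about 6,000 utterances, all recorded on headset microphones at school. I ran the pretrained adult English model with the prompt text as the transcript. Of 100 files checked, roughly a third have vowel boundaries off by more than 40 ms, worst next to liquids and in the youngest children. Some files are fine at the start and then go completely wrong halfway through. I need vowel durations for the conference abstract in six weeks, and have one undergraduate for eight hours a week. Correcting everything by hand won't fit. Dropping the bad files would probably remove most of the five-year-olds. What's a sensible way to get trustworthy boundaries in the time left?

I'd fix the transcripts first, then adapt the aligner to your children, and save hand correction for the vowels you'll report. Files that derail halfway most likely contain repetitions, skipped words or sounding out that the prompt doesn't include. The smaller errors probably reflect the adult model's poor fit to young voices. Listen to ten derailed files at the point of failure to confirm this, and if the words match, look for long pauses or background talkers.

In the first two weeks, flag suspect files using low alignment scores, implausible phone durations and disagreement with a recognizer such as Whisper. Whisper tends to tidy away disfluencies, so use it only for flagging. Have your student correct the words and split files at long pauses, starting with the youngest children.

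In week three, adapt the model on the cleaned files, using mfa adapt if you're in the Montreal Forced Aligner. Label files by child so that speaker adaptation works, and add common child pronunciations to the dictionary. Training from scratch is worth an overnight comparison if you have several hours of clean speech.

Vowels next to liquids often lack a clear boundary even for human labelers, so I'd drop those contexts at every age and concentrate on stressed, correctly read vowels between obstruents. That keeps your five-year-olds in the study.

To test the result, hand label about 300 such vowels, balanced by age and kept out of adaptation, and label 50 of them independently yourself. Aim for around 80 to 90 percent of boundaries within 20 ms, and above all check that signed duration error doesn't vary with age, since that could create a false developmental effect. Budget roughly 20 student hours for transcripts, 8 for validation and the rest for corrections.

If alignment is still poor in week four, hand correct 20 tokens per child from the same words. Those 840 vowels should take about 14 hours at a minute each, and are enough for an abstract.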